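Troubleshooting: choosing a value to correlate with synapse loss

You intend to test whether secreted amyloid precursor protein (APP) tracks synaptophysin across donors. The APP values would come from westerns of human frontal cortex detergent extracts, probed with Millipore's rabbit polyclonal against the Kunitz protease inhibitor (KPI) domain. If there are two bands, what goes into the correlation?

In such extracts, this antibody gives a 120 kDa band that aligns with cleaved APP and an unidentified band near 100 kDa. Their sum therefore includes a protein you cannot name. Confirm alignment in one or two extracts against the upper bands from antibodies specific to the cleaved forms, sAPPα and sAPPβ. Correlate the aligned band with synaptophysin, measure the other separately, and report both correlations if adding it changes the conclusion. Because full-length APP can also carry KPI, call your variable pooled KPI-containing APP and drop the word "secreted."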